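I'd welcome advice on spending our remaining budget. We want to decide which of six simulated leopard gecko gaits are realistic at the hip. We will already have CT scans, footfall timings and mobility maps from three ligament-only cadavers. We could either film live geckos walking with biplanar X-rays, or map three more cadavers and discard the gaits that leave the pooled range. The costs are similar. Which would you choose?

The second option asks a handful of dead, dissected joints to set the limit for living ones. Such a limit records how far those individuals were pushed. Another individual may go further, and any shortfall built into the procedure persists however often you repeat it.

Three extra geckos would tell you more about individual variation, but if all six are stopped early to protect their ligaments, you could still discard the most realistic gait.

For geckos this is only a suspicion. In salamanders, though, normal walking can carry the hip about 20° past the greatest extension measured in cadavers, whose own limits can be over 40° apart. That rests on little evidence and has no settled explanation, but it means a cadaver range cannot be assumed to be a ceiling.

Choose the filming. Record complete strides in several animals, use the same joint axes as in the simulations, and judge each gait against those poses. Keep any gait that modestly oversteps your three cadavers in the comparison, unless it dislocates the hip or makes bones overlap.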